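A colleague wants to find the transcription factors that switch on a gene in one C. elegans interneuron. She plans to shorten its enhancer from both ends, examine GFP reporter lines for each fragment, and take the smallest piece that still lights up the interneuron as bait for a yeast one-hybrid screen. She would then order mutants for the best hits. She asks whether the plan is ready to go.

The choice of bait needs another test, because the screen can only recover factors that bind the DNA she includes. A fragment can label the right neuron while lacking sequence that the whole enhancer requires. This happens with twk-16: the core alone gives faint expression in DVA and labels many other neurons, yet the full-length element goes silent when either flank is swapped for other sequence. How widely this applies is unsettled, but checking costs little beside a screen.

She should take the shortest fragment that remains specific and compare it with her proposed bait and a version with both flanks replaced, preserving length and base composition. All three go into the same vector. For each, she should pick at least three lines by the transformation marker alone, then tally labeling of the interneuron and of other cells separately. Only differences larger than those among lines count.

If all three match, the core is a reasonable bait. If either alteration harms labeling or specificity, she should screen with the intact fragment.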